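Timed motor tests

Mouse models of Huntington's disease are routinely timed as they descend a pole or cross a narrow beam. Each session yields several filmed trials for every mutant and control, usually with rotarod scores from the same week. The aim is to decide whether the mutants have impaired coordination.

1. Predict direction for the specific model, age and task. Rotarod deficits do not guarantee slowness: BACHD mice aged 2 to 12 months and young N171-82Q mice can descend faster than controls.
2. Record slides, falls and slips beside every time, because losing control may shorten a run.
3. Read speed and errors together. An earlier finish with more mistakes is no evidence of better coordination.
4. Use two-sided tests and check the direction in a pilot on your own equipment, as published results are mixed.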